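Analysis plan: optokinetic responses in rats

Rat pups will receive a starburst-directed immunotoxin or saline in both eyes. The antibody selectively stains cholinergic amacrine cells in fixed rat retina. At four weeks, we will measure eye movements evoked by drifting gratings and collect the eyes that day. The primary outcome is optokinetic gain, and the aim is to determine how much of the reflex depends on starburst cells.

Interpretation will depend on cell counts across the full retinal depth, particularly of horizontal cells. These can suffer losses equal to the target's despite selective antibody staining, normal-looking photoreceptors and largely preserved ganglion cells. Support for this concern is narrow and comes from ferret, so we will assess it directly in rats.

We will first verify in controls that calbindin labels horizontal cells at the outer margin of the inner nuclear layer. Eccentricity-matched vertical sections will then be stained for ChAT, calbindin and Brn3a, with DAPI for thickness. Calbindin-positive horizontal and amacrine cells will be tallied separately.

Each rat will contribute one density per class, in cells per millimeter. Depletion, defined as 1 − (treated density / control density), will be reported with confidence intervals alongside starburst depletion. Nonsignificance will not count as preservation, and unexpected depletion will require a second marker.

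If any other class is substantially depleted, changes in gain will be described as effects of a mixed lesion. Isolating the starburst share will then await a more selective, independent manipulation.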